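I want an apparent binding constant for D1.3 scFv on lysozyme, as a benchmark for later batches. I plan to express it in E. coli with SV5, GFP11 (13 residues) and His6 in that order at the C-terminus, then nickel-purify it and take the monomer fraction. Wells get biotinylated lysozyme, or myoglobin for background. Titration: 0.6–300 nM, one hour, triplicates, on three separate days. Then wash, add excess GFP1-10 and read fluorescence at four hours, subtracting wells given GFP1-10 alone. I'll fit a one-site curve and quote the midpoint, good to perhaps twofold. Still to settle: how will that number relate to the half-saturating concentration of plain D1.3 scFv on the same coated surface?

The midpoint should be about the same as for plain D1.3 scFv. Fluorescence reports how much scFv stays on the lysozyme after washing, and the binding site is the same in both proteins.

The tags could undo this if they obstructed binding, either as peptides or once GFP had assembled. However, the C-terminus of an scFv lies at the opposite end of the variable domain from the antigen-binding loops, and these tags add only a few kilodaltons of flexible chain there. They are very unlikely to move the midpoint twofold. Taking the monomer fraction also removes the dimers that would bind more tightly through avidity.

Assembled GFP is much bulkier, at about 27 kDa, but it forms only after binding and washing have fixed the amount of scFv in each well. Even if some scFv comes off during the four hours, it stays in the well and still complements, since there is no further wash. Whether GFP covers the neighbouring SV5 tag is irrelevant, because nothing here is detected through SV5.

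So the obvious reading holds. The fitted midpoint should match the half-saturating concentration of plain D1.3 scFv on that surface, within the twofold precision of the assay. I'll quote it as an apparent binding constant, with the spread across the three days, and keep the coating, one-hour incubation and washes the same when comparing later batches.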